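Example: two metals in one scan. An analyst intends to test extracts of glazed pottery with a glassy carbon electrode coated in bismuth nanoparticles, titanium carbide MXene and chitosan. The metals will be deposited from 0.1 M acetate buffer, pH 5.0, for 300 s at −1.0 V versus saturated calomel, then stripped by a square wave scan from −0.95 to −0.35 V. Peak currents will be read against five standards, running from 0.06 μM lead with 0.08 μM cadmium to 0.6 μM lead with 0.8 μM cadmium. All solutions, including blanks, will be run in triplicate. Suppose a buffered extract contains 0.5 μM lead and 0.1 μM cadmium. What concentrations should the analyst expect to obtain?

The straightforward expectation is about 0.5 μM lead and 0.1 μM cadmium. Both concentrations lie within the calibration range, and both metals deposit at −1.0 V. Cadmium should strip near −0.8 V and lead near −0.55 V, giving two well separated peaks inside the scan window.

The standards, however, always contain slightly more cadmium than lead, whereas the extract has a fivefold excess of lead. Could that lead crowd out the cadmium and make it read low? For this to matter, the deposit would have to use up much of the available surface, or the two metals would have to form a compound that strips differently.

A rough estimate puts the crowding in proportion. With stirring, a diffusion layer of about 20 μm and a diffusion coefficient near 10⁻⁵ cm²/s, 0.6 μM total metal delivers roughly 10⁻⁹ mol/cm² in 300 s. That is around a monolayer or less on a flat electrode, and this coating offers considerably more area than a flat one. Both metals also alloy with the bismuth, so they are not restricted to a fixed set of surface sites. The extract contains less than half the total metal of the top standard, 1.4 μM, and less lead than that standard too. Finally, lead and cadmium do not form a stable intermetallic compound of the kind that makes copper troublesome in zinc analysis. Any mutual effect should therefore be small at these loadings.

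The straightforward reading holds, and the analyst should obtain approximately 0.5 μM lead and 0.1 μM cadmium in the buffered extract. Lead will fall near the top of its calibration line, while cadmium will sit just above its lowest standard and show somewhat greater relative scatter among the triplicates.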